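Brain imagers might reasonably assume that fixing a random seed makes a comparison of denoising pipelines trustworthy. It only makes it repeatable: with another seed, ICA-AROMA strips out different components, and the leading pipeline can change. Any analytical choice made once can conceal how much depends on it.

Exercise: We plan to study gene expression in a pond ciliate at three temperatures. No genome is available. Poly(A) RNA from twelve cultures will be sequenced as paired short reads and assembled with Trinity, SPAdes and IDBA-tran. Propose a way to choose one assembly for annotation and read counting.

Solution: We must commit to some measure of merit, and a repeatable number will not disclose its own slant. The score takes the seed's place, although its effect is systematic and cannot be averaged away. In animals and plants, RSEM-EVAL leans toward completeness, even with extensive duplication and misassembly, while TransRate leans toward lean, correct assemblies, even fragmented ones. Either could leave a gene's reads scattered across contigs.

One score alone can thus dictate the choice. Evidence across labs is mixed, and ciliates may differ, so check for opposing rankings by running both with the same reads and a 200-base cutoff. Use complete BUSCOs (conserved marker genes) and proteins spanned by single contigs to eliminate poor recovery. Among similarly complete candidates, take the one with the fewest duplicated BUSCOs.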